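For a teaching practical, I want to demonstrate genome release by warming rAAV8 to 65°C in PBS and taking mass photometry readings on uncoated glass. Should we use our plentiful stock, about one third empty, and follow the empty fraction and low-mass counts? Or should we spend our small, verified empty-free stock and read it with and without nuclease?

Consider whether your readouts can move without the event you want to show. A proportion rises when its competitor disappears, and a surface count can change when particles merely become stickier.

Here, heat can remove full capsids faster than existing empties, imitating ejection. Meanwhile, broad counts below 2 MDa, probably caused by capsids briefly touching glass, decline as heated capsids stick. That can mask real DNA release, and buffer subtraction won't repair it.

Use the empty-free stock, so that surviving empties cannot be mistaken for new ones. Measure it unheated several times, since noise reaches the empty window, and accept only empty fractions above that mean plus three standard deviations. Have students display negative masses to see unbinding, and leave the broad spread unassigned. Then compare the digested and undigested portions. A peak of free genomes should vanish with nuclease, while capsids holding tethered DNA should lose mass.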